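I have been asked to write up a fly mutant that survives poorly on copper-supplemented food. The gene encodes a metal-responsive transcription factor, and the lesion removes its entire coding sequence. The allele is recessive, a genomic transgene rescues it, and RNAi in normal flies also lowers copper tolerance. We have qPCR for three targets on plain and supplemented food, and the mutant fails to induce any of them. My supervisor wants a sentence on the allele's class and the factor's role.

Can I take recessiveness, rescue and the RNAi match at face value? They can mislead when an allele makes an altered protein. A factor that normally represses until a signal turns it into an activator can be locked in its repressing state by a missense change. That allele may still be recessive and rescuable, and the animals survive badly just as they do without the factor. In that situation I would knock down the mutant product and see whether expression came back.

Here the whole coding sequence is gone. There is no protein to hold the targets down and nothing for RNAi to remove. This fly is already the null against which I would judge other alleles, so the ordinary reading stands.

The rescue ties the phenotype to this gene, and the qPCR covers both resting and induced conditions. I will plot each target by genotype and diet, put the survival and rescue curves beside them, and write: "The deletion is a recessive null allele, and the factor is required for induction of these targets by copper and for normal copper tolerance."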